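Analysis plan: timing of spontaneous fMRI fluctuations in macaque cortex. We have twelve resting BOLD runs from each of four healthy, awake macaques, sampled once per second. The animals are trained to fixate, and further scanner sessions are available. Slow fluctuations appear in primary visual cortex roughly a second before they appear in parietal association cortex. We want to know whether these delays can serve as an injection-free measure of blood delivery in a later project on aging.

Our working interpretation is that late cortex mainly responds more slowly. In healthy humans, arterial arrival differs by only about half a second, whereas local hemodynamic response timing varies by seconds. A simultaneous trigger can therefore imitate traveling blood. Human evidence is limited and mixed, so we will check this in our animals.

1. We will filter resting data to 0.01–0.1 Hz and upsample to 0.2 seconds. Each voxel's lag will be the τ within ±6 seconds that maximizes corr[voxel(t+τ), gray matter mean(t)].
2. We will retain peak correlations above 0.3, checking this cutoff against an autocorrelation-adjusted null for our run length, because chance peaks create false paths.
3. As the decisive test, we will drive visual cortex synchronously with a wide-field reversing checkerboard, 6 seconds on and 24 seconds off. We will map lags against the activated region's mean.
4. We will extract resting networks by spatial and then temporal independent component analysis, and map lags against each network's own time course. Small networks may span too little lag to be informative.
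5. We will center the maps, correlate each with the global lag map over shared voxels, and test the Fisher-transformed values, z = atanh(r), across runs within each animal. We will not align network offsets to the global map, since that inflates agreement.

Agreement would show that the pattern needs no traveling trigger. We would then report the lags as most likely reflecting regional differences in hemodynamic response timing, and would not treat them as a delivery measure. Arrival and response probably covary, so lag alone cannot separate them. Transport still adds delay in veins and sinuses, and arterial disease in older animals could prolong both.

Any later analysis of neural propagation will first correct regional timing using the global lag map as an approximation. Global signal regression, even with voxelwise shifts, would leave similar delays within network signals.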